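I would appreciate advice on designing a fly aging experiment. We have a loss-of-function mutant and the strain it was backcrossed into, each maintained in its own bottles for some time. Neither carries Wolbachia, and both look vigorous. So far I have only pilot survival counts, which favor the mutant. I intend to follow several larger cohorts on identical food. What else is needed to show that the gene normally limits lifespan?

Screen both stocks for Nora virus before you set up those cohorts. It is common in vigorous-looking flies, and an infected control can make an isogenic mutant seem roughly 30–60% longer-lived. Larger cohorts would simply reproduce the error. That estimate rests on thin evidence, so measure your own gap after cleaning.

Run RT-qPCR on flies aged three weeks or more, with a positive control and a host reference gene. Ideally, cover Drosophila A, C, and sigma viruses too. If either stock is positive, give embryos of both three minutes in 3% bleach and two one-minute rinses in distilled water. This will not clear sigma. Let bacteria return from fresh food, never from untested flies' feces or used vials. Because reinfection is easy, flip clean lines separately, retest their descendants, and check old flies in every cohort. Budget at least two generations.

Then compare medians from three or more independent cohorts by ANOVA. Take no comfort from a control median of 45–60 days at 25°C, since healthy flies can reach 70–90. If the advantage survives cleaning, attempt genetic rescue.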